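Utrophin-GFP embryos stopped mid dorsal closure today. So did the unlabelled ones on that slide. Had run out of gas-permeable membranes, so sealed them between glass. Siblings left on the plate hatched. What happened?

They almost certainly ran out of oxygen. Glass is impermeable, and embryos sealed between two pieces soon use up the little dissolved around them. Fly embryos respond to severe hypoxia by arresting, and closure needs a steady ATP supply. The unlabelled embryos stopping too argues against utrophin-GFP, and the siblings hatching says the stock is fine.

The runner-up is squashing, since glass doesn't give as a membrane does, especially without spacers. Flattened embryos or leaking yolk would point that way. If you used nail varnish, its solvents could also have contributed, and shrivelled embryos would suggest drying during mounting.

If you still have the slide, lift the coverslip, cover the embryos with fresh halocarbon oil and leave them somewhere humid. Closure resuming within an hour or two would strongly support hypoxia, as embryos can recover from several hours of it. Failure to restart is less informative, because they may have been sealed too long. Either way, leave today's movies out of the analysis, since closure was probably slowing before it stopped.

You don't need membranes for the next attempt. On an inverted microscope, stick dechorionated embryos dorsal side down on a coverslip or glass-bottomed dish with heptane glue, letting the heptane evaporate first. Cover them promptly with a thin layer of halocarbon oil, such as 700 or a mix of 700 and 27, and leave the top open to air. Space them apart and put damp tissue in the dish. On an upright, invert that coverslip over a slide on spacers, so the embryos hang in a small drop of oil with an air gap beneath and the sides open.

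Keep a few unlabelled embryos on the mount, outside the illuminated field. Closure should take roughly two to three hours at 25°C, and they should hatch by the next day. If only the imaged ones stall, reduce the laser power. If all do, check the stage temperature and shorten the bleaching.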